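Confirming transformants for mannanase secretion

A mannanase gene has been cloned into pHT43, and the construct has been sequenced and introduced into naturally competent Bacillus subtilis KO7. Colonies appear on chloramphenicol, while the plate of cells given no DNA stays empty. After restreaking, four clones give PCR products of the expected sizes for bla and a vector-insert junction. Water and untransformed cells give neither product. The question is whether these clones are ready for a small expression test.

They are ready. Resistance and PCR become misleading when the recipient already contains substantial pieces of the vector. This happens in WB800 and WB800N, whose chromosomes hold a pBR322 derivative with bla, the ColE1 origin, part of tetA, and cat (interrupted by neo in WB800N). Those strains supply their own backbone PCR template, and an incoming shuttle vector can recombine there and confer resistance without persisting as a plasmid. Their transformants need a direct check for free plasmid.

The recipient here is KO7, whose seven protease deletions are markerless. It has no such remnant to amplify or to capture the vector, and the negative host reactions agree with this. Growth after restreaking, together with the correct junction product, can be read in the ordinary way as successful transformation.

Freeze stocks of the four clones. Grow two or three with chloramphenicol, induce with IPTG during exponential growth, and assay the supernatants for mannanase beside an empty-vector culture, which accounts for native activity. No search for chromosomal integration is needed first.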